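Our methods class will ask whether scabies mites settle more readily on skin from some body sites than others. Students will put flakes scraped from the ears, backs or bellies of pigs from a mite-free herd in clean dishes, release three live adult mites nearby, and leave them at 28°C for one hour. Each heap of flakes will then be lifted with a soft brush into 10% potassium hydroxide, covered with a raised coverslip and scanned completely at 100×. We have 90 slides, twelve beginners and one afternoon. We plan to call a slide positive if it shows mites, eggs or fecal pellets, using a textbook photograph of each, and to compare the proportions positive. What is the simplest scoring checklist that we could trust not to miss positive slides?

My first thought is that three pictures are safer than one, but that depends on what can actually reach these slides. The herd is mite-free, so any egg or pellet must come from the three released adults within one hour.

Assuming all three are females laying about three eggs a day, I get 3 × 3 ÷ 24, or roughly 0.4 eggs per dish. That is generous for displaced mites, but too large for me to call eggs impossible, and pellets could appear too. What matters is whether either would reveal settling that a search for mites would miss. A mite that stayed should be in the heap, while one that left only traces has not stayed. Beginners could also mistake skin debris for pellets, and waxy ear scrapings might produce more such errors, creating a false site preference.

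Could a mite be present but overlooked? Adults are about 0.2 to 0.4 mm long, so they span at least a tenth of a typical 2 mm field at 100×. Potassium hydroxide clears keratin while sparing their cuticle, and the raised coverslip prevents crushing. Immature stages need no picture, because eggs take days to hatch. With 90 ÷ 12, or seven to eight slides each, complete scans are manageable.

That leaves two plausible ways to lose a positive: a mite could cling to the brush, or hide beneath flakes that have not cleared. Extra scoring categories would not reliably fix either.

I would use a one-item checklist: "Is there at least one mite, with a rounded body and short, stubby legs?" I am fairly confident that it will catch nearly every heap in which a mite settled. My two precautions are to inspect the brush under magnification after each transfer, and to call no slide negative until its flakes are translucent.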